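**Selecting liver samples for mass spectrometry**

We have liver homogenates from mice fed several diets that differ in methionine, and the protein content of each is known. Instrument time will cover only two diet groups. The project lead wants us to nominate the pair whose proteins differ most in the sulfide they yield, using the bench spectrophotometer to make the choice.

1. Prepare the digestion without a reductant. Ascorbate seems a natural aid to freeing sulfide, yet alkali does the work alone. In NaOH at 80 °C, ascorbate strongly depresses the signal on which your ranking would rest.
2. Dilute each homogenate to 0.5 mg protein per 50 µL, because overloading hides differences.
3. Add 100 µL of 0.4 M trisodium phosphate for tighter replicates than NaOH gives, and 50 µL of 0.5 M SDS to stop protein from pelleting.
4. Add 15 µL of 10% zinc acetate now. Waiting until after heating costs about four fifths of the signal.
5. Cap and shake for 45 minutes at 95 °C, since brief heating leaves release unfinished.
6. Spin, wash the pellets three times, develop methylene blue and read at 663 nm. Treat blanks and standards alike so that handling losses match.
7. Check recovery with an albumin spike, because liver may interfere.
8. Nominate the diets with the highest and lowest mean sulfide per milligram of protein. Disulfides also contribute, so leave claims about polysulfides to the mass spectrometry.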